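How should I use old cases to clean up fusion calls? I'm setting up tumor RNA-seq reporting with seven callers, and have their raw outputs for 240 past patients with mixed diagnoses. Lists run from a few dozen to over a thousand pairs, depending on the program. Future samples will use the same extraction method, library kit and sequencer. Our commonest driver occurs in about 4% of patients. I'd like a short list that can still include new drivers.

Best answer: People usually ask first whether old samples will have the same artifacts as new ones, which your unchanged workflow makes a reasonable assumption.

The harder matter is what "seen before" means when your witnesses differ so much in how readily they speak. If any single report counts, the most talkative witness writes the history, and its repeated mistakes become grounds for rejecting true findings.

Your thousand-pair caller could make an uncommon driver appear to occur all over the archive. A frequency filter would then throw it out of a new case despite good support from the rest. Looking for enrichment by diagnosis is unlikely to save it if the false calls span diagnoses.

So store which callers support each pair in every sample, and let agreement come before frequency. Harmonize gene names and match pairs regardless of order, keeping each caller's breakpoints and read counts. With seven callers, start by requiring three. For each pair, divide the number of past patients with three votes in one sample by 240, and remove it if the result exceeds 10%. Keep seven individual frequencies as well, so that when only one is high you can discount that caller and judge the remaining support.

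Let known pathogenic pairs through on two votes, and review their single-caller hits separately. Because this way of counting needs local validation, run diluted controls and confirmed cases, each left out of the table. Then repeat without the known-pair exemption to see whether a new driver would survive.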